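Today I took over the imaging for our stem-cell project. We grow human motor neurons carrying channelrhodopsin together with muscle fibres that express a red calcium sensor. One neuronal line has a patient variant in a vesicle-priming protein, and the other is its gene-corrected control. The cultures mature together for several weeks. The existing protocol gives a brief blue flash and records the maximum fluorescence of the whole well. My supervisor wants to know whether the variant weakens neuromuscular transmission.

What worries me is that these fibres have had weeks to adjust to their input. In C. elegans, priming mutants can produce normal muscle calcium peaks with almost no evoked current, probably because the muscle grows more excitable. If our fibres do likewise, a flash could make a severe defect look harmless. The worm defect shows up as earlier fading under prolonged stimulation, so I need to record that phase. The evidence comes from few alleles, and I cannot assume it holds in human cultures.

First, I will set up both lines in at least three independent differentiations, plus a control with a known release defect for piloting.

Next, I will take a baseline and keep stimulating for about two minutes. That duration suits pooled worms, so my pilot must confirm that it covers both the rise and a substantial decline here.

I will subtract the fluorescence offset from the blue light. Worms raised without retinal provide a flat control, but mammalian cultures often have enough retinoid already, so I will use neurons lacking channelrhodopsin.

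Then comes the essential calculation. For every well I will compute N(t) = ΔF(t)/ΔF(peak) and plot variant minus corrected. A difference that turns negative after the peak means the variant fatigues sooner.

For a single score, I will average N(t) late in the stimulus. I will try 90–120 seconds, move the window to where pilot controls separate best relative to their scatter, and lock it. Since this index is untested, I will check it on fresh control cultures before measuring the gap between our lines.

I will keep peak size and time to peak beside each score. A feeble or late response can appear well sustained once normalised, and a defect affecting only amplitude would escape the index.

If the variant fades early, I will report evidence of impaired sustained transmission, even with matching peaks. Curve shape cannot identify the failing step, so I will request electrophysiology before blaming priming.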